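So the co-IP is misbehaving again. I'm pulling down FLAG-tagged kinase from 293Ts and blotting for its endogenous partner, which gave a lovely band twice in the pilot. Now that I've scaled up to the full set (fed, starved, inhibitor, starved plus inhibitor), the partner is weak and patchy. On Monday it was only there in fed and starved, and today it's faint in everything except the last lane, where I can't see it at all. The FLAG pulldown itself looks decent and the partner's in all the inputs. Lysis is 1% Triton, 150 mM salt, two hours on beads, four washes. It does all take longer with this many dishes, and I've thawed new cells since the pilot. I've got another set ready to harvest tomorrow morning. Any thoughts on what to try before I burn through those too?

My best bet is that the complex is falling apart during the longer handling. In order of likelihood:

1. Time in lysate and washes is costing you partner. Harvest four dishes at a time on ice with fresh protease and phosphatase inhibitors, bind for one hour, and do three quick, cold washes. Keep the pilot's lysate concentration, since dilution also favors dissociation.
2. Triton is marginal for this interaction. Try 0.3% CHAPS with 120 mM salt for lysis and washes, especially if the partner is raptor or mTOR.
3. The new cells differ. Match the pilot's confluence, compare bait expression, and test for mycoplasma.

Some of the loss may be real, since both inhibitor lanes were blank on Monday and starved plus inhibitor was blank twice. If you also harvest those last, reverse the order to separate treatment from delay.

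Tomorrow, process just two fed dishes, one in Triton and one in CHAPS. Split each lysate, running half immediately and half at the full set's pace, and blot the unbound fractions too. Treat the remaining dishes as planned, rinse in cold PBS, snap freeze, and store at −80°C for whichever protocol wins.

If all four test lanes are weak, try crosslinking PBS-rinsed live cells with 1 mM DSP for 30 minutes, quenching with Tris before lysis, and thaw a vial from the pilot's stock.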